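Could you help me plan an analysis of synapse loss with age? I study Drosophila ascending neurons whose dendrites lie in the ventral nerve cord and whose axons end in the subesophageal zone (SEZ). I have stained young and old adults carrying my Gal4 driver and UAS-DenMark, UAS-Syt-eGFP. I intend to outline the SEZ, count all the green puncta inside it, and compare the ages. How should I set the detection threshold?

Set it from flies that carry your reporter but no Gal4. This reporter can produce aberrant green staining in the SEZ, so a regional count may combine your terminals with unrelated signal. Adding animals would only make that mixed count more precise. The evidence is qualitative and gives no correction factor, so measure the background yourself.

1. Cross the same stock to driverless flies and collect progeny at both ages. Stain and image them with the experimental groups under identical conditions.
2. Look for a shared SEZ pattern in any unrelated driver crosses you have.
3. Trace your axons separately with a membrane marker, preferably in clones.
4. Working in single sections, count puncta that follow those axons and clearly exceed the range in age-matched controls at the same position.
5. If the signals cannot be separated, repeat with tagged Bruchpilot-short, with and without the driver.

Keep the SEZ in your analysis, since real terminals can coexist with background. If the controls are blank at both ages, you can set this concern aside.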